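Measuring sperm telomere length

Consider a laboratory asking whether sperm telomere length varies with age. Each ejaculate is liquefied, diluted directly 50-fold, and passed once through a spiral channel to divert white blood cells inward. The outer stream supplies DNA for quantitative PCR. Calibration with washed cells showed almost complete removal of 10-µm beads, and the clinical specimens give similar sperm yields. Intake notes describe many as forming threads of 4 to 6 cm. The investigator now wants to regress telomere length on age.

The long threads are what matter here. In such viscous, unwashed semen, most leukocyte-sized particles can leave with the sperm, whose own focusing is undisturbed. The PCR would then average telomeres from two cell types, distorting the regression. Calculating viscosity from the dilution factor gives false reassurance, because the suspected cause is residual gel that gathers at the inner wall and displaces large particles.

Prepare new fractions before fitting anything. Keep the calibrated flow, discard the inner stream, and recirculate the outer, initially for four passes. Expect one or two to be spent conditioning the fluid before purification begins. Starting with 50 mL leaves about 3 mL, which must exceed the system's dead volume.

In a bead-spiked aliquot, measure each pass's retention, c, as beads leaving outward divided by beads entering. Overall carryover is c1 × c2 × c3 × c4. Raising c1 to the fourth power would badly underestimate the eventual cleanup. Confirm by imaging that beads return inward, and otherwise prewash or dilute further. Because this behavior is known from few donors and one design, verify leukocyte depletion directly.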